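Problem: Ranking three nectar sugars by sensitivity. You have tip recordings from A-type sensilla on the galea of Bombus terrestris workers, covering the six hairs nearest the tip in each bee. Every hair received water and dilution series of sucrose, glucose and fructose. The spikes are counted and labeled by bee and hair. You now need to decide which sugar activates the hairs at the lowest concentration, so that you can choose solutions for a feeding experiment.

Keep only hairs 1–3, counted from the tip, in every bee. Hairs 4–6 fire more to plain water, and sorting has not separated those spikes from the main sugar neuron's.

Subtracting water will not rescue them. Even nonstimulating sugars shut down water firing above about 10 mM. If your sugars do likewise, subtraction removes spikes that are no longer there, which can raise thresholds and blur the ranking. An additive position term makes the same mistake.

With the retained hairs, proceed as follows.

1. Count spikes 0.1–1.1 seconds after the contact artifact, dropping the extra spike in any doublet under 2.5 ms.
2. For each sugar, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor, and check the residuals.
3. Find the lowest concentration significantly above water after multiplicity correction, and report it with the step below.
4. Rank the sugars by these brackets, leaving overlapping ones unresolved.

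Evidence for the positional pattern is limited, so confirm it in your water traces before comparing sugars.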